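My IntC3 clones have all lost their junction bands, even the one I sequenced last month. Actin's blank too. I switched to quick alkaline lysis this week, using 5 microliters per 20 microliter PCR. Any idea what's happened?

Your new lysate is most likely inhibiting the PCR. With actin blank too, there's no reason to think the insertions are gone. Five microliters is a quarter of the reaction, enough for alkali or debris to stop it.

Check that you neutralized it. For 50 mM NaOH, heat for ten minutes at 95°C, add a tenth volume of 1 M Tris-HCl at pH 8, and spin.

Then run actin on the sequenced clone using 1 microliter of neat, 1:5 and 1:20 lysate, alongside old purified DNA with and without 5 microliters of the original lysate. If only the spiked control fails, that confirms inhibition. If both controls fail, replace the PCR reagents. If both work but the lysates don't, lyse again with more PBS-washed cells.

Should actin return without the junctions, use column-purified DNA, which suits longer amplicons better.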